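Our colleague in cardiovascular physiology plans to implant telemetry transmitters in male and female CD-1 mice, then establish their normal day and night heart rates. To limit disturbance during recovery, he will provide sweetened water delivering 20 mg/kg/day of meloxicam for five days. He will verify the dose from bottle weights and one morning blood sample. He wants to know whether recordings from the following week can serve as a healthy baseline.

The analgesic regimen puts both the animals and that baseline at risk. In healthy C57BL/6J mice, the same course inflames the stomach and small intestine in either sex. Even with fluid support, around one female in four loses 10–20% of her weight, and about one in ten reaches a humane endpoint. Those proportions may not carry over to operated CD-1 mice, but nothing here establishes safety for them.

His checks could also reassure him falsely. In C57BL/6J mice, morning concentrations meet or exceed the estimated therapeutic range, then fall under it late in the light phase. Fast elimination and heavier drinking at night are the likely causes. The range, about 400–900 ng/mL, is a canine and feline one, and it is unclear whether mice hurt during the dip.

He should revise the plan with the veterinarian:

1. Pilot carprofen in water. It provides more constant levels, although an advantage in pain control remains to be demonstrated.

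2. Weigh each mouse before surgery and daily afterward, subtracting the transmitter's mass. Review the sexes separately so that sick females aren't hidden in an average.

3. After the first day, measure plasma drug in a few of each sex as darkness ends and again as the light period ends.

4. Change the regimen if evening concentrations are low or weight loss is marked, even if surgery seems to explain the loss.

5. Score posture, grimacing and guarding of the implant site, and give rescue analgesia when needed.

6. Examine the pilot animals' stomachs and intestines, because a mouse can maintain weight despite injury.

Scheduled meloxicam injections are not an easy alternative. One subcutaneous 5 mg/kg dose maintains levels for no more than about six hours and may not control surgical pain. Repeating 10–20 mg/kg risks ulcers and death, while safe, uninterrupted coverage from less is unverified.

He should validate the replacement in CD-1 mice before implanting the animals that will supply his baseline.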